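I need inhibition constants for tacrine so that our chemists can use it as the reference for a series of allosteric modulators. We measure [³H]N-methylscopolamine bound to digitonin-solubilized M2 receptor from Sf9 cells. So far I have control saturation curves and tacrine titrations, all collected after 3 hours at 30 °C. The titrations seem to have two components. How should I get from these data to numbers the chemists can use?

Most people would fit two components straight away, fixing the radioligand Kd from the controls. That would carry a timing error into every constant. Without tacrine, binding passes through a maximum near 20 minutes and is still descending at 3 hours. It rests at a nonzero level from 9 to 21 hours, which suggests a slow move to lower affinity rather than steady receptor loss. Dissociation curves can miss this entirely.

First, repeat the control saturation with a 15-hour incubation, anticipating a Kd of roughly 10 nM.

Next, repeat the titrations using 21 hours as a starting point, with time-matched controls. Tacrine can conceal the overshoot while slowing equilibration further, and its weaker apparent inhibition constant can be about an order of magnitude too low when read early.

Then prepare parallel tubes with tacrine added first, radioligand added first, and both added together. Extend the incubation until the curves coincide and stop moving, watching the controls for real inactivation. Fit only those converged data, and establish the timing afresh for each new modulator.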